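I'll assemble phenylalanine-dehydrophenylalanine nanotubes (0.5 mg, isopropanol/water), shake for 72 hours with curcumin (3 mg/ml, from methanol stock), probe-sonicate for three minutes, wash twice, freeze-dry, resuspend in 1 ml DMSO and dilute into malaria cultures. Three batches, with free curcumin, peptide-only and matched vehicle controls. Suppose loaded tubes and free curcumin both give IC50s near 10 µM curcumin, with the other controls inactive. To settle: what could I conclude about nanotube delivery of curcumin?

The conclusion depends on what form the curcumin is in when it reaches the parasites. During loading, it can associate with tubes, remain dissolved or precipitate on its own. Washing removes the dissolved portion, but crystals can pellet with the tubes, so the recovered curcumin is not necessarily encapsulated. This could substantially inflate the apparent loading, although measuring the stock's curcumin content would still give a correct dose.

The peptide must also survive as tubes. Methanol, sonication and freeze-drying could erode, shorten or clump them, but these aromatic assemblies are fairly robust, and shorter tubes are still tubes. Complete destruction at those stages is not the likeliest outcome.

The decisive step is resuspension in 1 ml of DMSO. This is a good solvent for curcumin and disrupts the hydrogen bonding and hydrophobic packing that hold the dipeptide together. With at most 0.5 mg of peptide per millilitre, the expected product is a solution of separate peptide and curcumin molecules. Even surviving tubes would have their curcumin extracted. Dilution into medium then leaves the peptide at roughly micromolar levels, far below the assembly concentration, so loaded tubes are very unlikely to re-form. Both arms therefore receive free curcumin from DMSO, and neither the inactive controls nor agreement among three batches would reveal this.

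Nothing can be concluded about nanotube delivery, either for or against it. Matching IC50s near 10 µM show only that curcumin retains its activity through processing and that the dissolved peptide adds little. To test delivery, the dried material should be resuspended in aqueous buffer or medium, with electron microscopy confirming tubes and centrifugation establishing how much curcumin stays bound in medium over time. A peptide-free loading run would expose carried-over crystals, and DMSO should be reserved for dissolving a separate aliquot to measure curcumin content.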